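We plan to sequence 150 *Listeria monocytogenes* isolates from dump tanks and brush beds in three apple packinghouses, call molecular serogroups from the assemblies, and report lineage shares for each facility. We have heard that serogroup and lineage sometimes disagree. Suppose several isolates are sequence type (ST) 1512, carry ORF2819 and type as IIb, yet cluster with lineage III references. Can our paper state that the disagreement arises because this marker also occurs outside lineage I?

Yes. ORF2819 is the marker behind a IIb call, and it is not confined to lineage I. ST1512 carries it while belonging to lineage III. Translating every IIb call into lineage I therefore inflates that lineage at the expense of lineage III, and retyping returns the same call because the marker is really there.

The analysis will proceed as follows.

1. We will call alleles in all 150 genomes with the 1,827-gene core-genome multilocus sequence typing scheme.
2. We will add references from all four lineages and build a neighbor-joining tree from pairwise allele differences.
3. Each isolate will take the lineage of its branch, even against its serogroup. Unplaced isolates will remain unconfirmed.
4. Marker patterns will be tabulated separately, with no antigenic serotype inferred.
5. Shares will be calculated by facility, since lineage III ranges from under a tenth to about two fifths of isolates in apple packinghouses.

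We expect most IIb clones to remain in lineage I. We will count the supposed ST1512 isolates as lineage III and attribute their IIb call to ORF2819.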